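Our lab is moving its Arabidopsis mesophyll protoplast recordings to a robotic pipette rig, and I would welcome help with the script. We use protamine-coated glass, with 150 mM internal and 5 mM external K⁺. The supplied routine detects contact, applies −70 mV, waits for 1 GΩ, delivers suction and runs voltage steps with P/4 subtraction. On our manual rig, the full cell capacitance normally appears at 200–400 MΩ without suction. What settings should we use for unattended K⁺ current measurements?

The most important edit is to remove the −70 mV wait. Your capacitance readings show that the cells are already whole-cell before a gigaseal exists. In that state, sustained negative voltage often drives a mounting inward current that ends the recording. Program this sequence instead:

1. Command 0 mV before the approach, and drop the rupture step once whole-cell capacitance appears.
2. Stay at 0 mV until the holding current has decreased and flattened. Budget about ten minutes, and flag cells whose inward current keeps increasing.
3. Judge input resistance and access from small pulses, since even leaky cells can pass a holding-current criterion near zero.
4. Run one-second steps from +120 to −160 mV in 20 mV decrements. Short negative excursions are tolerated.
5. Set the intersweep level to 0 mV for 20–30 seconds, and make sure that loading a protocol cannot restore the default.
6. Disable P/4, because K⁺ channels remain open at this hold and their current would be subtracted.

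Only one laboratory's experience supports this hold, so review drift and cell lifetimes before running unattended.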